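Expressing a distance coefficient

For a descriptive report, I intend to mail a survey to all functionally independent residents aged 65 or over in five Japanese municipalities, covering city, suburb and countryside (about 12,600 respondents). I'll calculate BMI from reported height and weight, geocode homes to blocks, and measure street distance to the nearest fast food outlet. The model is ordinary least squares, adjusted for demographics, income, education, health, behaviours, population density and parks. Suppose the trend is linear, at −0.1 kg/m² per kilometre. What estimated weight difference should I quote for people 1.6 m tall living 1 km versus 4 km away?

The direct conversion is 3 km multiplied by −0.1 kg/m² per kilometre, giving −0.3 kg/m². At a height of 1.6 m, each BMI unit is 2.56 kg, so the difference is about −0.77 kg.

Self-reporting could distort this, because older people often overstate their height and heavier people tend to understate their weight. However, an error shared across distances mostly moves the intercept. To change the slope substantially, misreporting would have to vary with distance after adjustment for demographics, health and population density, and nothing here suggests that. Even if reporting compressed BMI differences by roughly a tenth, the answer would shift by less than 0.1 kg.

The direct conversion holds for a descriptive report. Quote that, among people 1.6 m tall, those living 4 km from the nearest outlet weigh an estimated 0.8 kg less on average than those living 1 km away, as an adjusted association based on reported measurements. Multiply the coefficient's confidence limits by 7.68 to give the interval in kilograms.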